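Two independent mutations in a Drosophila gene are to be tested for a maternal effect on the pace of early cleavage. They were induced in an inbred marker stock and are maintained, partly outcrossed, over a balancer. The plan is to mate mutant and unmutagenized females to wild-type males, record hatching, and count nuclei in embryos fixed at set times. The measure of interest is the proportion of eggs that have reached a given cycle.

Run balancer heterozygote mothers as a second control, and check whether the parent hatches as well as they do. One Zuker *bw; st* parent manages about half, against over four-fifths for such heterozygotes, and another inbred parent could fall short too.

To see why this matters, note that an egg reaching a later cycle k must first complete cycle 1:

P(reached k) = P(completed cycle 1) × P(reached k, given completion).

A low first factor in the parent can mask a low second factor in the mutant. The Zuker parent's trouble appears to lie in the first factor, which either unfertilized eggs or immediately arrested ones would reduce. A sperm tail marker distinguishes them.

If your controls disagree, calculate the proportion twice for every genotype, dividing first by all eggs and then by eggs that completed cycle 1. Report both, with the fractions excluded. The second calculation cancels the first factor, including any mutant effect on it, and cannot assign hatching loss.

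If the controls converge and both alleles stay behind, the evidence favours a maternal effect, so move on to transgenic rescue. Otherwise, try outcrossing and retest.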